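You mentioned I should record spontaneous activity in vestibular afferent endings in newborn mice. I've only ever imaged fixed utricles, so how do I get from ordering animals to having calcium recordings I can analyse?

I'd start with acute utricle explants at P1 to P4, which builds on your dissection skills. Once neonatal use is approved, order Snap25-GCaMP6s breeders and allow two to three months. Breeding is worth the wait, since a few days of AAV expression, even with a newer GCaMP, may leave endings too dim to show small events. Confirm afferent expression in the first litter with GFP, TUJ1 and myosin VIIa staining, and check live brightness too, as dim endings can still stain well. If it's weak, cross a neuronal Cre line to a GCaMP reporter.

Dissect in cold, oxygenated solution containing, in mM, roughly 140 NaCl, 5.8 KCl, 1.3 CaCl2, 0.9 MgCl2, 0.7 NaH2PO4, 5.6 glucose and 10 HEPES, at pH 7.4. Open the roof, gently remove the otoconia, and keep the ganglion attached if possible. Secure it hair cells up under a harp, perfuse at 2 ml/min at 32 to 35 °C, and wait 15 minutes.

Use two-photon or spinning disc imaging with a 40× or 60× dipping objective. Focus on the hair cell bases and record for ten minutes at 10 Hz, expecting few complete calyces this young. Finish with 40 mM potassium to distinguish quiet tissue from dead tissue.

Register in Suite2p, outline endings in Fiji, and extract ΔF/F event rate, amplitude and duration, treating each pup as a replicate. Set aside the first litter or two for practice, as stretched endings often stay bright and unresponsive.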